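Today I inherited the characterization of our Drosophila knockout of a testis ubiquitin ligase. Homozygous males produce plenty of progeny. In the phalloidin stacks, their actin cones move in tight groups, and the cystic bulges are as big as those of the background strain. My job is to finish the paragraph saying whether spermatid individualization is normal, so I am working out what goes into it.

I cannot write "normal" yet. All three observations could hold with about half the cysts failing completely, because good cysts supply sperm and cones can advance without enclosing anything. How often mutants behave this way is poorly known, so I must look. I need electron micrographs of mature cysts from several knockout males and matched controls. I will score whether each spermatid has its own membrane and, separately, whether its cytoplasm was cleared. Both defect fractions must match controls within a margin I set beforehand. Until then, the ligase's role stays open.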